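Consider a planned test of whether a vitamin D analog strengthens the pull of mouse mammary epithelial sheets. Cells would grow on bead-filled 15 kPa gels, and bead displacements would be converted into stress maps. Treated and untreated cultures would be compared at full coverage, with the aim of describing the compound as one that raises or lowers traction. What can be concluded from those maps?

Each map yields a root mean square traction over the cell-covered area, for a sheet at a particular coverage c. Call this T(c) for treated cells and C(c) for controls. The measured effect is D(c) = T(c) − C(c).

Subtracting the effects at two coverages gives:

D(100) − D(80) = [T(100) − T(80)] − [C(100) − C(80)].

The effect can therefore change, even in sign, through the controls alone. This happens with U0126 in a ureteric bud line on 25 kPa gels. Taking C(100) as one unit, C(80) is nearly three, while T stays level between them. D is thus negative at 80% and positive at 100%, although the treated cells pull no harder.

Whether mammary cells given this analog behave similarly is an open question, and maps at full coverage determine neither bracket. Finding both takes four measurements.

Accordingly, seed treated and control cultures at two densities to reach about 80% and 100% on the same day, with equal exposure. Keep the coverages separate, because averaging opposite values of D can cancel them. Plot T and C in pascals to identify which changes, and report D(80) and D(100) individually.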